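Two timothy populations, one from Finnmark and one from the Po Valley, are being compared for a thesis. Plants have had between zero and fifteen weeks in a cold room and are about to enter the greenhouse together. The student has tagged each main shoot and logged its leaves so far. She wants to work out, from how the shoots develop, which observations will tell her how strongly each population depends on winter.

A shoot apex makes leaves until it turns floral. If leaf production is steady, then final leaf number ≈ leaves already initiated + initiation rate × time until transition. An earlier transition therefore gives fewer leaves, as in winter cereals.

That inference needs leaf production to continue in shoots that are waiting. Nonflowering timothy can finish with few leaves, possibly because growth stalls or shifts into side tillers, although the cause is uncertain. Early flowering and no flowering can thus give the same count, so equal counts cannot exclude a cold response.

She must therefore observe flowering itself, recording heading dates and the fraction heading over about 100 days. Because stems can elongate beneath vegetative apices, she must also distinguish vegetative, elongating and generative tillers, dissecting ambiguous ones.

Flowering also depends on daylength. It can fail altogether at 12 h, whereas 20 h can replace cold in northern plants. She should therefore use and report 16 h, at 15–20 °C.

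Three classes follow. Heading only after chilling means cold-requiring, earlier or fuller heading means facultative, and unchanged heading means unresponsive.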